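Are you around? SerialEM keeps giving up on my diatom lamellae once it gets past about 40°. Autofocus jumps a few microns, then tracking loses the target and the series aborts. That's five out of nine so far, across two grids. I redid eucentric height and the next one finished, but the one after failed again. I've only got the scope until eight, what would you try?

My best bet is that the focus and tracking areas are getting blocked at high tilt by the trench wall or thick silica. Try these in order:

1. Before the next series, take View images at ±40° and ±50°. If an edge or frustule crosses those areas, move Focus and Trial onto clear lamella, along the tilt axis and just outside the Record beam.
2. Centre the range on the pretilt. Failures on only one side point to this, since 40° on the stage can be 50° or more through the lamella. If it lies flat at +10°, start there and run from −35° to +55°.
3. If the images are unobstructed but noisy, double the Focus and Trial exposures and increase binning.
4. If the target slides steadily with tilt, redo eucentric height on each lamella, close to the target. One success doesn't establish that height was the problem.

Give this twenty minutes, testing on a spent lamella. If it still fails, limit the allowed autofocus change to about 1 µm, or simply stop at 40° and collect your best remaining targets. Use a dose-symmetric scheme so that any abort only costs the high tilts.

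Keep the five aborted series, as they may reconstruct well once you remove the bad views.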